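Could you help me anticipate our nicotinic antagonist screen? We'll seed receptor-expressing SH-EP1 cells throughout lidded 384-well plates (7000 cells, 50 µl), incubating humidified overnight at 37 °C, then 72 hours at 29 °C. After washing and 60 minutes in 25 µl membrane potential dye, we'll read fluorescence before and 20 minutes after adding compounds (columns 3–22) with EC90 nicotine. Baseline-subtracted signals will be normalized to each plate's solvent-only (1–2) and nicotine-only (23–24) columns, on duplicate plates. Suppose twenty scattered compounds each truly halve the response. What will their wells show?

Consider what a cell in column 24 goes through compared with one in column 12. It warms sooner after seeding, then spends nearly four days in a well that loses water faster, even with a lid and humidification. As a rough estimate, outer wells might lose 10 to 20% of their volume, with corners worst and the centre losing little. That would take the medium from about 300 to 330–375 mOsm while the cell is growing and accumulating receptors at 29 °C. Washing then abruptly returns it to normal osmolarity, but an hour in dye won't restore cell number or receptor expression.

This matters because all your controls occupy the outer columns, while most compounds sit inside. Baseline subtraction removes starting fluorescence but leaves differences in response size, and duplicate plates repeat the same geometry. If the nicotine controls respond 25% less than interior cells, an inactive interior compound reads 133% and a true halving reads 67%. Even a 10% deficit moves that hit to 56%, enough to miss a 50% cutoff.

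The cell also spends 20 minutes in nicotine, so many of its receptors will have desensitised by the read. Control cells experience that too, however, so it shouldn't hide a compound that halves this endpoint response.

I would expect your twenty wells to show about half the signal of their inactive neighbours, without clustering reliably at 50% of control. Most likely, interior hits will look too weak, while hits in the top and bottom rows look stronger than those inside. The size and direction of the bias need checking on a plate given nicotine throughout after the full incubation. Fill the outer two rows and columns with medium only, and distribute controls through the interior. For plates already run, normalise to neighbouring compound wells or correct for row and column, which suits sparse, scattered hits.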